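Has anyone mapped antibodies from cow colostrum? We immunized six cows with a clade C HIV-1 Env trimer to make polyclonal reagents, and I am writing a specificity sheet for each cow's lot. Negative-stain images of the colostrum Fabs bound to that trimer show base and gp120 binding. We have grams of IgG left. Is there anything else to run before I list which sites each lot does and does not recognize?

Image every lot again on a related Env trimer that the cows never received, and combine those epitopes with the ones you have. The immunogen alone can give an incomplete list even though it raised the antibodies. Subdominant binders to conserved gp41 regions, such as the fusion peptide, may become visible only on the other probe.

Use ELISA to pick a stable, native-like clade C trimer that your IgG recognizes. Keep the two trimers in separate tubes, each at 15 µg with 0.5–1 mg Fab. After overnight binding and size exclusion, collect about the same number of particles for every complex. Note the sites occupied and whether trimers fell apart. Keep your gp120 assignments even if they vanish on the new probe, since those antibodies may be strain-specific.

On each sheet, name both probes and write "recognizes at least these sites." Check any negative that users will rely on with an epitope-mutant binding assay. The evidence for this approach is slim and comes from serum, so run a duplicate immunogen complex to see how much your colostrum maps vary anyway.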